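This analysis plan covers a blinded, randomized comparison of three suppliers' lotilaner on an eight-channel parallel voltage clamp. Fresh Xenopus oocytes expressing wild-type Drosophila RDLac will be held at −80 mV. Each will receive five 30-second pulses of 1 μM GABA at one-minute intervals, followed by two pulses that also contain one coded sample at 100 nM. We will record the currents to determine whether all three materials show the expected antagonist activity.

The sixth pulse is each cell's first encounter with lotilaner, and no preincubation precedes it. In these conditions, active lotilaner raises that peak by around 30% on average, with large differences between cells, and depresses the next by a similar amount. Averaging the two could therefore fail good material. An IC50 obtained after preincubation does not describe this onset.

For each cell, we will divide the peak and the 30-second current of pulses six and seven by the corresponding values from pulse five, provided the final baseline responses are stable. Each ratio will be averaged separately over about ten cells per supplier.

Two further coded arms will receive 100 nM fipronil or 100 nM inactive lotilaner enantiomer of known chiral purity. The run will be valid if fipronil inhibits from pulse six and the enantiomer averages within about 10% of baseline.

Any potency comparison will use separate recordings with preincubation. Here, we will report pulse six as its own endpoint and judge antagonist activity by inhibition at pulse seven relative to the enantiomer.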